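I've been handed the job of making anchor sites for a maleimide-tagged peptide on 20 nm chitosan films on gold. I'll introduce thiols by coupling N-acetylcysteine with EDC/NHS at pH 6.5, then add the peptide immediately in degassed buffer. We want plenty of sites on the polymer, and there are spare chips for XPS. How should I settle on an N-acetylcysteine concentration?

Thiol oxidation would be most people's concern, but immediate use in degassed buffer should keep it small. I'm more wary of the easy shortcut of treating all captured reagent as useful product. When material has two possible fates and the readout merges them, the desired one looks bigger than it is. Sludge tests do this by calling all lost dissolved carbon biodegraded, when some has probably just stuck to solids.

My reagent's second fate is bonding to gold, and in excess it apparently lifts the chitosan off in doing so. A big sulfur gain could mean coating loss, and I'd be counting metal-bound sulfur as anchors for peptide.

So survival of the film comes first. I'll span 0.4–20 mg/mL, including 4 as a likely candidate, and drop any dose that leaves the film thinner than a buffer-only control or raises Au 4f. Those signs arrive before the 162 eV gold thiolate peak, which also disqualifies a dose. For intact films I'll calculate the sulfur at 164 eV, and use the lowest concentration on its plateau.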